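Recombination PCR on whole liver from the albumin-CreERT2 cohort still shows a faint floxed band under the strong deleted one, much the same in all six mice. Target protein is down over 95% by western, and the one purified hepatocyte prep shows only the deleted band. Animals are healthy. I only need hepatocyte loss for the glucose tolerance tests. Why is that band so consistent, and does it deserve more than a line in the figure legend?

That band almost certainly comes from the liver's other cells. Endothelial, Kupffer, stellate, biliary and blood cells don't express albumin-CreERT2, so they keep the floxed allele. They contribute a similar share of the DNA in every healthy liver, which explains why all six mice match. The band can look fainter than their numbers suggest because many hepatocytes are polyploid, and PCR often favours the shorter deleted product.

Your purified hepatocytes showing only the deleted band is the direct test, and the protein loss agrees with it. Nothing is wrong, and a line in the legend is enough: "The residual floxed band in whole liver is consistent with non-parenchymal cells and was undetectable in purified hepatocytes (one preparation)." Show that lane beside the whole liver samples if you have the image.

Go ahead with the glucose tolerance tests, using tamoxifen-treated Cre-negative littermates as controls and leaving at least two weeks after the last dose, since tamoxifen itself can shift glucose handling.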